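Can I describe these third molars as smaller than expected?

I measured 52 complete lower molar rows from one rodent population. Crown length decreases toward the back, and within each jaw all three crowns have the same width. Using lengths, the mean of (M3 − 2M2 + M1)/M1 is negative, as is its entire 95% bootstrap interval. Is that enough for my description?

The usual move is to read a wholly negative interval as a smaller third molar than predicted, and here that is right. Length and area can give opposite verdicts when width changes along the row, as with a broad second molar and a narrow third. Your crowns share one width within each jaw. Multiplying by it scales the numerator and denominator equally, so length times width gives exactly the deviation you already have. Go ahead and report the third molars as smaller than predicted, with your mean and interval.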